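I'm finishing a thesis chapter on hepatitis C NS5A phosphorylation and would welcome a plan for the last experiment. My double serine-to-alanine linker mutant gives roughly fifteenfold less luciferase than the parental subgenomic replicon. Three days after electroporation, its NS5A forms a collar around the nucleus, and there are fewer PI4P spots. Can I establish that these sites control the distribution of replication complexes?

Most people would first express NS3-5B from a plasmid to take replication out of the picture. That helps, but it cannot settle your question. Certain NS5A mutants cluster under T7-driven expression while looking normal in replicons, and reports conflict on whether S225A, which clusters during replication, also does so from plasmids. Your priority is to keep replication running and match its level.

1. Stay with your replicon and choose preferably two controls that are also down about fifteenfold. Try domain II substitutions, since linker neighbors could share your mutant's mechanism.

2. Verify the match on imaging day. Relative replication is (mutant luciferase at imaging / mutant luciferase at four hours) divided by the same ratio for wild type. Viral protein must fall similarly too. Everything else depends on this match.

3. At 72 to 96 hours, image wild type, your mutant, both controls, a phosphomimetic and a polymerase-dead background together. Stain NS5A with PI4P, and with NS3 or double-stranded RNA, to see what else moves.

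4. Sample positive cells randomly. Record each spot's shortest distance to the nuclear outline, and count spots separately. Summarize by cell and compare independent experiments.

5. Judge both readouts against the matched controls. If they resemble wild type, poor replication alone does not account for your change. If they share it, specificity is unproven. PI4P counts can fall without redistribution, so the collar is your stronger lead.

6. Check crowding, because cells with impaired replicons can grow faster. Put SNAP and CLIP tags in domain III, confirm unchanged replication, electroporate wild type and mutant separately, and seed them on one coverslip.

7. Add the plasmid test, checking either outcome against replicating cells. A persisting collar does not require replication, whereas its absence means only no detectable difference in that system. Compare conflicting expression systems side by side, each with wild type.

Experience elsewhere is mixed, so confirm that the pattern repeats in your hands. Even then, you will not have proved that the collar causes the replication defect.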